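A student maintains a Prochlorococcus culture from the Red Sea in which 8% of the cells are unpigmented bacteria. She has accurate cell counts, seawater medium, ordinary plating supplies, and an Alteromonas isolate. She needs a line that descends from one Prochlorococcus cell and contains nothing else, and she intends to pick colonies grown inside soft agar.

**How do colonies in such plates arise?**
Cyanobacteria divide in place, often supported by heterotrophs, which probably swim over and contaminate them.

**What should she do instead?**
She should embed live Alteromonas in soft agar, overlay a 0.2 µm filter, and immediately spot 10 µL drops at 125 cells/mL. Drying them completely stops swimming, while chemical support passes through.

**How can she judge success?**
About 1.25 colonies per spot, with exp(−1.25) ≈ 29% of spots empty, supports clonality. Clear test broth and no SYBR-stained cells lacking chlorophyll support purity.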